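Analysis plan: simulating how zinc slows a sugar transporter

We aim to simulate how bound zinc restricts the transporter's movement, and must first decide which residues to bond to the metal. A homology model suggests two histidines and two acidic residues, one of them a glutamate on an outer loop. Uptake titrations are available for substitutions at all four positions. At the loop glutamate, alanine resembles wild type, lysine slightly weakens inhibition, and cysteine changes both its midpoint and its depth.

The loop glutamate will stay unassigned unless independent evidence places it on zinc. Its silent alanine puts the contact in doubt, and the other mutants cannot repair that. Lysine can act from afar, cysteine can form a new contact, and an IC50 is not a binding constant. Bonding the wrong residue would build an artificial restriction into the very motion we want to study.

1. We will locate all candidates in models of each conformation, recording their domain and water access. The search will include nearby residues omitted from the proposed site.

2. We will complete the glutamate's series with aspartate, to test length. Only mutants with adequate surface expression and uptake will be interpreted.

3. Titrations will span submicromolar to millimolar zinc. Wild type and a mutant lacking an essential ligand will run alongside, with the latter defining background inhibition.

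4. We will compare a one-component fit with v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2). Here v/v0 is uptake relative to the zinc-free control, K1 and K2 are the high- and low-affinity IC50 values, and f is the fraction inhibited through the high-affinity site. Both K1 and f will be reported. Single-component curves will be compared with background to distinguish a lost site from complete inhibition through it.

5. Before fixing any bonds, we will mutate the alternative candidates and seek a zinc-bound structure. Measured distances will outweigh the modelled loop.

6. Initial simulations will have no imposed zinc bonds, because enforced geometry cannot validate itself. Even a stable contact will not count as proof.

Meanwhile, we will describe the glutamate as unnecessary for inhibition, without excluding it outright, since some sites tolerate losing a ligand. Experience elsewhere is mixed, and step 5 is how anyone following this plan should check whether the doubt is justified here.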